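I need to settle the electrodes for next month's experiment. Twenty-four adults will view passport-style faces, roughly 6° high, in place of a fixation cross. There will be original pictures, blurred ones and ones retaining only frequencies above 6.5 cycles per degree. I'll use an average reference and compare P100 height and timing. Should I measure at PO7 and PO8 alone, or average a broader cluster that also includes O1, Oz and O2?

The cluster tempts me because more channels usually mean less noise, but that only helps if they carry the same deflection. With faces this small and central, my high-pass condition can go negative at the three occipital sites while staying positive laterally. Averaging all five would let those voltages cancel, and I could mistake the remainder for a tiny P100. Removing just Oz wouldn't solve it, since O1 and O2 can reverse too.

So I'll take the lateral pair for all three picture types. Not every lab sees the same pattern, which means I should draw each condition at all five sites, through the N170, before extracting anything. A plot collapsed over picture types could look perfectly normal despite a reversal.

Reports also conflict on whether the high-pass peak is faster or slower, and weaker or stronger. I'll accept a clear positive peak before the N170 wherever it falls. My window starts at 60 to 140 ms and grows for every condition if a peak touches an edge.

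I'm going with PO7 and PO8, and I'll report a P100 only for conditions that peak positively there.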